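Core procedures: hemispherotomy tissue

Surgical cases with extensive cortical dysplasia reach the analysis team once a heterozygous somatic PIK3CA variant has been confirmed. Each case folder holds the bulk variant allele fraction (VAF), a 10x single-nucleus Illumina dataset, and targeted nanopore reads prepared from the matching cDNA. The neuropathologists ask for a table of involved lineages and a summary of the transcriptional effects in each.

1. Export the barcode and UMI pairs assigned to PIK3CA in the short reads of retained nuclei. These provide a separate record of captured transcripts.
2. Keep one nanopore set matched on barcode (permissive) and another matched on the full pair (strict). Both are needed, because the first can inflate mutant counts despite consensus calling, while the second loses genuine transcripts.
3. Genotype each by quality-weighted UMI consensus and then by nucleus, so that PCR copies count once.
4. Check that mutant fractions fall roughly between VAF and twice VAF. Capture and sampling can shift them either way, but a severalfold excess calls for tighter support thresholds.
5. Fill in the lineage table exclusively from strict calls, since spurious mutants can make a lineage appear involved. Mark sparse types unresolved, as fewer calls alone can make results look cleaner.
6. Request DNA genotyping before rejecting strict mutant microglia, because laboratories have not agreed that this lineage is spared.
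7. Test expression within involved lineages using permissive calls for power. Some are false, so confirm that strict calls give the same effect directions.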